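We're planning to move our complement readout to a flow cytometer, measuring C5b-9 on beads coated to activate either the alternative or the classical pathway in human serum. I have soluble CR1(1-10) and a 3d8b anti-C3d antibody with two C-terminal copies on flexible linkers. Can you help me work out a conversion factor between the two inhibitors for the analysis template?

Allow room for two factors. In human-serum hemolysis and ELISAs, these fusions show about 6 to 12 times the monomer's molar potency against the alternative pathway, well above the domain count. That large advantage is missing against the classical pathway, though inhibition remains potent. Your beads may give different numbers.

On each bead type, titrate both inhibitors in parallel, by moles of intact protein, under identical serum conditions. Divide the monomer's IC50 by the fusion's and compare across pathways. Begin by trying each measured ratio as the factor for its own pathway.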